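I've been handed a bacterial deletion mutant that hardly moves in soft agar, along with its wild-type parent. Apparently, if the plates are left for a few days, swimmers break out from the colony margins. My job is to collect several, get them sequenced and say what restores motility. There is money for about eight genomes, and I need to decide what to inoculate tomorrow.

My instinct is to sequence as many escapers as possible and take the commonest gene. But what would wild type pick up on those plates? Its margin selects for speed too. A general speed mutation could appear in every escaper while the real suppressors appear once apiece.

So tomorrow I'll start independent colonies of both strains under identical conditions, then purify their margins on the same day, however dull the wild type looks. I'll sequence four escapers, two wild-type margin isolates and both untouched parents.

After removing parental variants and checking for big deletions, I'll flag genes hit in both backgrounds as likely plate adaptations. Then I'll ask whether the mutant-only leftovers meet in an operon or pathway that could undo the defect.

Two controls could miss a common adaptation, so I'll freeze extra independent ones for cheap single-gene checks.

I don't know how often this happens in my organism, and the evidence elsewhere is slim. Before claiming anything, I'll check flagellin, rebuild both changes singly and jointly in the mutant, try the shared one in wild type, and read the plates early.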